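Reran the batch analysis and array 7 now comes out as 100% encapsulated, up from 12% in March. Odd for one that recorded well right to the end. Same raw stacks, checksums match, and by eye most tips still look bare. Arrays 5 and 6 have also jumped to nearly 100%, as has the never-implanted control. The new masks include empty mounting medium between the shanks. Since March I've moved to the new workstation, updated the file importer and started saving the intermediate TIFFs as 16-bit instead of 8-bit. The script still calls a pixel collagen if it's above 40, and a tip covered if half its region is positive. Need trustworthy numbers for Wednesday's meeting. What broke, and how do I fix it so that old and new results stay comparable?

Almost certainly, the threshold of 40 is being applied on a different intensity scale. It is 16% of the 8-bit range, but in 16-bit data it can sit below the background, so even mounting medium counts as collagen. The importer may also have changed scaling or channel order. The workstation is an unlikely culprit.

1. Preserve the March outputs, then compare one old intermediate with its new counterpart. Empty medium reading below 40 in the old file and above it in the new confirms the problem. Check that both show the same channel.

2. Plot old against new pixel values to recover the conversion. Full-range scaling makes 40 equivalent to 10,280, whereas 12-bit data stored unscaled would put it near 640, so don't guess. Check several stacks, since different slopes mean that images were autoscaled individually.

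3. If the mapping is consistent, convert the threshold and rerun, keeping the tip regions and half-coverage rule unchanged. Array 7 should return to about 12% and the control to about zero. If they don't, run the old and new importers at each bit depth on one stack to isolate the difference.

4. If March used autoscaling, those numbers need replacing too. Work from raw intensities, subtract background, and set one threshold from the never-implanted control, for example its 99.9th percentile within tip regions. Confirm that obvious collagen still passes. Stacks acquired at different power or gain need separate calibration.

5. Reprocess every array with the same final pipeline, inspect the mask overlays, and compare against about twenty tips per array scored blind by eye. Record the software versions, and make the script stop whenever empty medium comes out substantially positive.

For Wednesday, show the corrected numbers beside March's, with an overlay and the control. If validation isn't finished, present blinded manual tip counts as provisional, and leave out the near-100% results.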